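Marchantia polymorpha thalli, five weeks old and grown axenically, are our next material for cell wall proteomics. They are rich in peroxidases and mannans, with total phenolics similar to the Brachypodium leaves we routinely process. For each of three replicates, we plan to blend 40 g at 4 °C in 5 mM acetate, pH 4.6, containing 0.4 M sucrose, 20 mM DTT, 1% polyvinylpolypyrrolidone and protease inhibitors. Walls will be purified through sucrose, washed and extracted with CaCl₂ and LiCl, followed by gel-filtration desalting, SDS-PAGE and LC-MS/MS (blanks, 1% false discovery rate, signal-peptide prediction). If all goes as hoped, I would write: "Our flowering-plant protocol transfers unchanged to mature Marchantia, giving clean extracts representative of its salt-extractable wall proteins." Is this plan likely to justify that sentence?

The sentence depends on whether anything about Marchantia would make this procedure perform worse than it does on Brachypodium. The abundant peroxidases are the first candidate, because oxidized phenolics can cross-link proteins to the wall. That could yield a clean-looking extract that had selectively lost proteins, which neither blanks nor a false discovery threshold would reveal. The claim thus hinges on whether the reductant can keep pace with those enzymes under acidic conditions. DTT has a first pKa near 9.2, so its reactive thiolate is about 250 times scarcer at pH 4.6 than at pH 7. Raising the pH is unattractive, because the dilute acidic buffer helps retain proteins on the wall. Nor do similar phenolic totals offer much comfort, since they measure the amount of substrate and leave its reactivity and location unknown.

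These considerations expose a weakness without proving a failure. The deciding fact is an empirical one that no calculation would supply: mature Marchantia preparations brown heavily even with DTT present, and desalting cannot rescue them afterwards. Protection must therefore be in place when the cells rupture, and TCEP suits the purpose because this phosphine stays active in acid.

The blending buffer should contain 10 mM TCEP in addition to 20 mM DTT and 1% polyvinylpolypyrrolidone, with its pH corrected to 4.6 after the addition. A trial extraction of spare five-week thalli should yield a pale brown solution, whereas a nearly black one would signal continuing oxidation.

I consider the original sentence unlikely to be justified and recommend making this change before processing the replicates.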